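Does removing a crucial part always remove the function? One tail that fastens the yeast proteasome together looks dispensable when only its final residue is deleted, perhaps because the rest still holds on. Deleting the entire three-residue motif shows that it does contribute.

A light sensor deprived of its key cysteine looks equally safe to disregard. Nevertheless, bacterial regulators containing it respond strongly to prolonged blue light, probably by different photochemistry. Each alteration promises a complete loss and delivers a partial one.

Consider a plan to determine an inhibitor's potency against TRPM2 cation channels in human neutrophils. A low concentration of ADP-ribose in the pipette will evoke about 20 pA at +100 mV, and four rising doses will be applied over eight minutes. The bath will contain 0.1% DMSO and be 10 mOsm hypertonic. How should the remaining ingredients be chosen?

The customary answer is to disable anion current by preventing swelling and taking away chloride. Again the apparatus survives, and may work without its favoured ingredients. As the sensor has another way to respond, the swelling-activated channel has another trigger, dialysis itself. As the shortened tail seems to retain some grip, gluconate retains about a sixth of chloride's permeability. Anion current would therefore grow while the doses rose, making inhibition look weak or incomplete.

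Unlike the tail, this channel cannot simply be deleted from a donor's cells, and perforated patch would exclude the ADP-ribose. Use gluconate on both sides, a pipette ionic strength near 150 mM, and 100 µM NPPB in every bath, and suppress proton current by a means shown to spare TRPM2, which the usual Zn²⁺ can inhibit. Establish first whether NPPB alters TRPM2 current, trying 10–20 µM DCPIB if it does. Before fitting any curve, verify that returning chloride to the bath at eight minutes adds no outward current.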